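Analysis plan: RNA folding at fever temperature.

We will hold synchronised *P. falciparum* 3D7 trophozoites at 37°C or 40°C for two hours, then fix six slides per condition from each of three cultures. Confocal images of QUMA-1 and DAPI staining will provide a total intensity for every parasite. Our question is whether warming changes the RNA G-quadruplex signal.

Total intensity will not be our endpoint, since limited evidence indicates that much QUMA-1 staining in this parasite comes from nuclear DNA, despite its RNA selectivity in human cells. For each condition, permeabilised slides will receive DNase, RNases A and T1, or buffer for one hour at 37°C before staining. DAPI will verify DNA removal. We will compare buffer-only minus RNase-treated intensity between conditions in stage-matched parasites, calling it candidate RNA quadruplex signal only if a corresponding amount survives DNase. Should digestion fail, we will draw no conclusion about RNA.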